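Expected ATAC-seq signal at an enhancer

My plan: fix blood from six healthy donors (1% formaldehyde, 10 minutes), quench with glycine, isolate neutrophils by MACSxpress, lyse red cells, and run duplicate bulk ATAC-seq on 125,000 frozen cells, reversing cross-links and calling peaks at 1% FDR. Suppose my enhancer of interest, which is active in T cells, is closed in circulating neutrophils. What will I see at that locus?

Tn5 inserts only occasionally into closed chromatin, so the question is whether anything else in your preparation could supply enough reads to build a peak there.

The obvious candidate is residual T cells. MACSxpress typically gives neutrophil purities in the high nineties, with T cells making up only part of the remainder. As a rough estimate, 0.5% would be about 600 of your 125,000 cells. Even if each yielded three times as many fragments as a neutrophil, you would get only about 1.5% of the pure T-cell signal. An enhancer giving 200 fragments in a T-cell library would then contribute about three, against perhaps ten background fragments at similar depth. That is well short of a peak at 1% FDR. You would probably need several percent T cells, or an exceptionally strong enhancer with deep pooled sequencing. Because fixing first could weaken antibody-based depletion, it is worth checking purity on an aliquot, but ten minutes in 1% formaldehyde leaves many surface epitopes usable.

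Neutrophil activation during handling could also loosen chromatin. However, widespread decondensation takes tens of minutes to hours after a strong stimulus, and you are fixing before isolation, red cell lysis and freezing. Any damaged cells would mainly add diffuse background, with no reason to concentrate reads at a T-cell enhancer.

You should see sparse, background-level coverage resembling the flanking DNA, with no reproducible called peak across duplicates or donors. Clear peaks at housekeeping promoters and neutrophil genes such as CSF3R and S100A8 will show that the libraries could detect open chromatin, while flat CD3D and CD3E promoters will confirm that T-cell carryover is negligible.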